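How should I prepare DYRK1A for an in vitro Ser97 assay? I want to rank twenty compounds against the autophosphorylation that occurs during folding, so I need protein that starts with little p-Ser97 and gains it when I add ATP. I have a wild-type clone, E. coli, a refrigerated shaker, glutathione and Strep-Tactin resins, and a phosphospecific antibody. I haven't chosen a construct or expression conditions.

Best answer: You need to move a once-only event out of the cell and into your tube. For any such event, an unmarked starting material is only half the requirement. It must also be able to react, and it may not be if it has already passed the right stage or has missed an earlier step.

The two obvious routes each give you a lovely baseline and no assay. Mature DYRK1A treated with phosphatase regains essentially no p-Ser97. Wild type expressed in the cold gains none either, probably because the serine reaction depends on activation-loop tyrosine phosphorylation that the cold also restrains.

What works is cold expression of an activation-loop phosphomimetic. Make Y319E (Y319D also responds), with GST at the N-terminus and Twin-Strep at the C-terminus. You couldn't guess the position from first principles, but acidic residues at Tyr321 make the protein aggregate, so keep that tyrosine.

Express from a cold-shock vector at 6 °C for 24 hours with 1 mM IPTG. Purify cold on Strep-Tactin and then glutathione, and leave the protein on the beads, untreated. Use 0.5 pmol per 100 µl reaction, and check that two hours with 100 µM ATP at 37 °C raises p-Ser97 above a no-ATP control before you start on the compounds.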